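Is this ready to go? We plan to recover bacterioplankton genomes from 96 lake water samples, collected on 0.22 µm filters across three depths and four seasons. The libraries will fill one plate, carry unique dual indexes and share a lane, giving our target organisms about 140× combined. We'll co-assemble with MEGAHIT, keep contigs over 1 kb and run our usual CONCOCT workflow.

Your total is generous, but it's cut into very small portions. Sparse tallies are lumpy and full of zeros, and adding a constant and taking logs won't make them bell-shaped.

CONCOCT relies on just that treatment, and each filter supplies only about 1.5×. Rarer organisms may come out fragmented or merged, and be missing from your final catalogue despite adequate combined depth.

I'd hold the order, because dividing a fixed budget so finely can reduce a coverage-based binner's accuracy. Findings vary between groups, and for lakes this is a suspicion. Simulate a comparable community at 140× with 10, 20, 40 and 96 samples, and score precision and recall. If they fall as samples increase, sequence about 12–20 contrasting filters, each retaining its own coverage profile. Alternatively, keep the full plate and bin raw read counts with a multinomial mixture such as MetaGen, which can turn the extra samples to advantage.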